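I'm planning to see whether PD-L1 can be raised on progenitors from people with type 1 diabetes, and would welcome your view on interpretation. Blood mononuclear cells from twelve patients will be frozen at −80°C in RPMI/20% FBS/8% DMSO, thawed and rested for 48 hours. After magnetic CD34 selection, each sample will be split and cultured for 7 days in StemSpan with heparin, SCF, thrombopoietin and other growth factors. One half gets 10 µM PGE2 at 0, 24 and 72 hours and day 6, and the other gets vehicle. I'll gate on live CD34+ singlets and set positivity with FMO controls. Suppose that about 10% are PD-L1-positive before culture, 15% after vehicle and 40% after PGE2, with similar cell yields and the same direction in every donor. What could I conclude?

You could conclude that PGE2 raises the proportion of CD34+ cells displaying PD-L1 in cultures from people with type 1 diabetes. The treatment effect is 40% against 15%, which is 25 percentage points or about 2.7-fold. The smaller rise from 10% to 15% reflects culture with vehicle and should not be credited to PGE2.

The strength of the design is that each donor serves as their own control. Twelve out of twelve moving in the same direction gives a two-sided sign-test probability of about 0.0005. Similar yields also argue against PGE2 merely killing off negative cells and, provided the CD34+ fractions are comparable, mean that you have more PD-L1-positive progenitors in absolute terms.

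You might wonder about freezing, since thawing kills some cells and stresses the survivors. To create this difference, though, it would have to affect one half more than the other, and you split the cells only after thawing, resting and selection. Freezing would otherwise have to confer a PGE2 response that fresh cells lack, which is implausible for CD34+ cells, as they generally retain their function well after freezing in DMSO. Your readout also comes nine days after thawing, well past the acute stress, and the live gate excludes dead cells. Fresh cells might give somewhat different percentages, but there is no good reason to expect a different conclusion.

Report each donor's paired values and the mean difference with its confidence interval, alongside PD-L1 fluorescence intensity and the number of live CD34+ PD-L1-positive cells recovered. The result would answer your question: PD-L1 can be raised on these patients' progenitors ex vivo, which would justify going on to test whether the treated cells suppress autoreactive T cells.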